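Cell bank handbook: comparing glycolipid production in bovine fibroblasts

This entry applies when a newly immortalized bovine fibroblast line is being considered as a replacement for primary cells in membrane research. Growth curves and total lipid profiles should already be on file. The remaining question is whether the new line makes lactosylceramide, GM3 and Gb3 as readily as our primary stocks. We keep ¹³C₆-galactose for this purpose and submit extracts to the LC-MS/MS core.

1. Seed 12-well plates at about 100,000 cells per well, including several primary lines because healthy cells differ.
2. Next day, give unstarved cells 2.5 mM tracer in growth DMEM with **25 mM glucose**. This step matters most. Despite diluting the tracer less, media with little or no glucose reportedly give human fibroblasts much weaker labeling, perhaps by slowing synthesis.
3. On first use, include 24-hour wells at 0, 5 and 25 mM glucose with equal tracer, because the evidence is thin and may not transfer to cattle. Judge labeled fraction and amount per milligram of protein. Do not predilute restricted samples.
4. Sample repeatedly over 7–38 hours to verify rising incorporation. Extract 30–50 µg of protein with internal standards to correct for recovery.
5. Request singly charged shifts of 6.02 per hexose, up to one for hexosylceramide, two for lactosylceramide and GM3, and three for Gb3. Epimerization spreads label to glucose residues, so check that **M+12 exceeds M+6** in lactosylceramide and GM3.
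6. Combine labeled lactosylceramide, GM3 and Gb3 to capture onward conversion, and report relative incorporation at matched times.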